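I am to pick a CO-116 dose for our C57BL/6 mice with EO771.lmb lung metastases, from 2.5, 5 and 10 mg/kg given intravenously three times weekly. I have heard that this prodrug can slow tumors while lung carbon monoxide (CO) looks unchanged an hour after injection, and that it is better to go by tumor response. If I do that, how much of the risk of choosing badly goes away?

One specific error goes away: I can no longer discard an effective dose just because its CO reading is flat. That error is a real possibility in this model, where treated and control lungs can both read about 9 pmol/mg. I cannot put a figure on the overall gain, though. Selecting by response and tolerability is workable and is my best bet, but it has not been shown to beat other ways of choosing.

The decision will now rest on the growth comparison, so my effort belongs there. Each dose needs its own matched CO-depleted product as a control, with about six mice per group. I will weigh them and image bioluminescence weekly for three weeks. Then I will fit ln(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse.

I am fixing the rule today. I will take the lowest tolerated dose with meaningful slowing and a 95% confidence interval for d wholly below zero, confirm it by histology, and advance it even if lung CO stays level.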